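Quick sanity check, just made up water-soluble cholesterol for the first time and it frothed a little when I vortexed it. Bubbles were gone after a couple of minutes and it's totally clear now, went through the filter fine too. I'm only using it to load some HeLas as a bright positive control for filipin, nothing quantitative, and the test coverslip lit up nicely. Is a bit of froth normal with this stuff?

Yes, a little froth after vortexing is normal for water-soluble cholesterol. A clear solution that filters easily and gives bright filipin staining is just what you want, so carry on with this stock.

Next time, swirling or gentle pipetting will dissolve it with fewer bubbles. Freezing small aliquots at -20 °C will save you making it fresh for each staining run.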